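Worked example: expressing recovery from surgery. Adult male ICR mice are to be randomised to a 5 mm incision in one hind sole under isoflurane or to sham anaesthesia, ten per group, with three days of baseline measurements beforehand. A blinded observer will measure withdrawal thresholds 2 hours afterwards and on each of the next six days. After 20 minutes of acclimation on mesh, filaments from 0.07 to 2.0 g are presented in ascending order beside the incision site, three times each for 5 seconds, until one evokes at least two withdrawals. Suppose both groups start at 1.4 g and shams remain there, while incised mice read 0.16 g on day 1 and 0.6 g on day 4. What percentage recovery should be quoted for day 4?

Before dividing anything, let's ask what else touches these mice. The filaments are themselves stimuli, so daily probing could sensitise the paw or habituate the animal. But our shams get the same schedule and stay at 1.4 g, with room to move in either direction. They also share the isoflurane, mesh and handling, so none of those is causing appreciable drift.

Could probing affect only wounded skin? Shams can't exclude that, but we apply a few brief, light touches beside the wound and stop at threshold. To explain a rise from 0.16 to 0.6 g, these would have to shift responses by two standard filaments and persist overnight. Ordinary healing is much likelier.

Now we choose the scale. The day 1 deficit is 1.4 − 0.16 = 1.24 g, and by day 4 we have regained 0.6 − 0.16 = 0.44 g. Filament forces are spaced roughly logarithmically, and using log force would give about 61%, so our definition needs stating.

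We should quote about 35% recovery of the day 1 threshold deficit, calculated in grams as 0.44/1.24, and give the raw thresholds alongside it. Dividing 0.6 by 1.4 gives 43%, but that is the percentage of baseline rather than the percentage recovered.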